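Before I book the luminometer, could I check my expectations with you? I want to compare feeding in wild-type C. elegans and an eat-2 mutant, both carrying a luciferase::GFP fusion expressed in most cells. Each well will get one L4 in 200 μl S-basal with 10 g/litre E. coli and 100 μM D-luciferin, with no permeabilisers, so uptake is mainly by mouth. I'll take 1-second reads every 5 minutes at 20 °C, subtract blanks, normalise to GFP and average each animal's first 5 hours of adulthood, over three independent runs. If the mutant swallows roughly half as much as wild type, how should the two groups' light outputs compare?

Let's start with what makes luciferase a feeding reporter. In its familiar use in lysates, we supply excess luciferin so that light reports enzyme or ATP. Here we need the reverse, with substrate delivery limiting the light, so we should ask whether an intact worm provides that.

Could 100 μM saturate the enzyme? It might in a tube, but that is only our bath concentration. The cuticle excludes most luciferin, and the rest must be swallowed, cross the gut and reach the tissues while being consumed and cleared. To hide a twofold intake difference, even the mutant would need internal levels well above the enzyme's Km. That is unlikely with this restricted entry, and the fall in light when worms stop pumping at moults gives us a built-in check that the signal depends on continued intake.

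We also have to allow for eat-2 animals being smaller and slower to develop, since less luciferase or a different stage could mimic less feeding. GFP is fused to the enzyme, so normalising largely handles its amount, and using each animal's own adulthood handles the timing. We can mark that point by the recovery of light after the last moult, recording long enough to capture the slower mutants.

So we should expect the mutant to be clearly dimmer, at roughly half the wild-type normalised output. Absorption and body size may shift the exact ratio, but the lower signal can reasonably be read as lower intake. Go ahead and book the luminometer.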